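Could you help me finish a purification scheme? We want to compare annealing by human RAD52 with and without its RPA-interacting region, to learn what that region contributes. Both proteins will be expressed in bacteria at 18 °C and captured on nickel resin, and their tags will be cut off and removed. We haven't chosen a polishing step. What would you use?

Interference from the tags would be the usual concern, but yours will be gone before the assay. Your choice matters because you need two samples that differ only in the missing residues. With a protein that self-assembles, equally pure samples can hold different shares of active and sluggish structures, and the mutation itself may set those shares.

Human RAD52 can come as open and closed rings, although some preparations contain only closed ones and reports vary between labs. Closed rings can bind ssDNA about ten times less tightly and get no help from RPA. Your deletion can enrich them, so you could mistake a change in assembly for a direct effect on annealing. Gels, intact mass and circular dichroism would give no warning.

Polish by high-resolution cation exchange, which also lets you check each preparation. Use a 0.2–0.6 M NaCl gradient in 25 mM HEPES pH 7.0 with reductant. Open rings come off first, at about 0.28 M for untagged wild type. If you see two peaks, hold the salt at each protein's first peak for five column volumes, then resume. Confirm the forms by electron microscopy and gel-filter each pool separately. Then compare open pools at equal ring concentrations, with and without RPA, and follow up any remaining defect with a direct binding test.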